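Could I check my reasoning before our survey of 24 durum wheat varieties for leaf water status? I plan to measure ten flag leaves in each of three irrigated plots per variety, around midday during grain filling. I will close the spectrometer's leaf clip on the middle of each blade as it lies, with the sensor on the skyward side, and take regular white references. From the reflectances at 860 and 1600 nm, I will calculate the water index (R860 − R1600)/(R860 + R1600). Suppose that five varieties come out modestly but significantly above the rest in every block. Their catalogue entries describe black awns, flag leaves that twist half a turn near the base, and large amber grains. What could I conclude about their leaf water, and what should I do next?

A higher index would ordinarily suggest more water per unit leaf area, because water absorbs at 1600 nm and hardly at all at 860 nm. It would not directly establish higher relative water content or water potential, since thicker leaves can hold more water at equal hydration.

Several alternative explanations are weak. Consistency across irrigated blocks argues against a wet patch of soil, and white references control instrument drift. The clip excludes sunlight and background, so black awns and amber grains cannot enter the reading. Brief clamping should cause little drying and applies to every variety.

The twist is different. A blade that turns through half a revolution near its base presents its lower, abaxial surface to the sky at mid-length. Measuring leaves as they lie would therefore sample the abaxial face in these five varieties and, presumably, the adaxial face in untwisted ones. The two faces of a wheat leaf differ in ribbing, wax and underlying structure, which can change reflectance unequally at the two wavelengths. A ratio need not cancel that difference, and replication would reproduce it in every block. Its size and direction here are unknown, but it could plausibly account for a modest offset.

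The result would thus show that the five differ in the index as measured, without establishing that they hold more water. The next step is to measure both faces at the same position on leaves from those five and several untwisted varieties, identifying each face from the ligule. The same leaves should provide area and fresh, turgid and dry masses, giving water per area and relative water content. The full survey should use the adaxial face throughout.

The confounding of face with variety is very likely, and the advantage is tentatively expected to shrink once faces are matched. Only a difference that survives matching and agrees with the weighing should be attributed to water.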